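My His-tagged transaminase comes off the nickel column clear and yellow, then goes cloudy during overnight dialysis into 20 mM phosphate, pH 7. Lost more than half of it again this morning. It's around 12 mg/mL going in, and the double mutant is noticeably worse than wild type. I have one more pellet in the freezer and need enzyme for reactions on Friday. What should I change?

Skip the dialysis and desalt straight into buffer containing salt and PLP. Try 50 mM HEPES pH 7.5 to 8, 300 mM NaCl, 10% glycerol and 0.1 mM PLP, staying at least one pH unit from the calculated pI.

These are the likely causes, in order:

1. The protein is too concentrated for such low salt, especially if its pI is near 7. Dilute to 2 to 3 mg/mL as it elutes.
2. PLP is dialysing away, leaving less stable apoenzyme, which could explain why the mutant suffers more. Include PLP from lysis onwards and protect it from light.
3. Leached nickel is aggregating the tagged protein as imidazole leaves. Add 1 mM EDTA to the collected fractions.

Before thawing the last pellet, spin down today's sample and assay the supernatant with PLP, since it may cover Friday. To separate the causes, hold aliquots at 30 °C for two hours with salt, PLP, EDTA, all three or nothing, then compare cloudiness and activity.

Purify and desalt the new batch in one day. Keep Friday's portion on ice and flash-freeze the rest in aliquots. Save some clarified lysate too, because it usually works well for transaminase reactions if the purified enzyme still precipitates. Run an empty-vector control alongside if you need quantitative comparisons.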